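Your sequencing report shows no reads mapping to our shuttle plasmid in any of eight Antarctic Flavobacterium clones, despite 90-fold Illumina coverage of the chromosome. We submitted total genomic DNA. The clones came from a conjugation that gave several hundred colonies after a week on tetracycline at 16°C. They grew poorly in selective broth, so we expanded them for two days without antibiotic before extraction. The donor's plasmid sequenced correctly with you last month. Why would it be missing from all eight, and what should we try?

My best bet is that the clones never carried the plasmid. Tetracycline selection can be very leaky in F. psychrophilum, and possibly in your isolate, letting hundreds of plasmid-free recipients form colonies after about a week, perhaps through drug decay or incomplete inhibition. Their poor growth in fresh selective broth fits that. The next possibility is an unstable plasmid lost during the drug-free expansion, although two days in the cold is relatively few generations and I'd expect some residual reads. At 90-fold coverage, even one copy per ten cells should give about ninefold plasmid coverage, and total DNA preps normally retain small plasmids.

First, rule out an analysis problem by mapping the raw, unfiltered reads directly to the donor plasmid sequence. Then go back to the original colonies or stocks made before expansion. Streak them beside the parent on fresh tetracycline plates, and run PCR for the resistance gene and backbone, using parent DNA spiked with a little plasmid as a sensitivity control. PCR-negative clones that behave like the parent are escapes, while negative but resistant clones are probably spontaneous mutants. Positive originals point to plasmid loss, provided they stay positive after restreaking away from donor debris. In that case, harvest cells straight from selective plates for extraction.

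If they are escapes, I'd switch to gentamicin, which can select much more cleanly. Check that 10 µg/mL suppresses your parent strain, then replace the tetracycline marker's coding sequence with aac(6′)-aph(2″), keeping Flavobacterium expression signals. To keep tetracycline, test the parent at your plating density on about 2.5 to 40 µg/mL at 16°C. Choose the lowest concentration that stays clear for ten to fourteen days, and keep plates dark. With either drug, include a matched mating with plasmid-free donor, score daily, and pick while that control is still blank. Restreak candidates twice under selection and confirm by PCR before sending more DNA.

Also check that the vector has a marker and replicon that work in Flavobacterium, such as tetQ and pCP1, because the usual E. coli ones generally don't. If neither drug selects cleanly, try ermF with erythromycin. If clean selection yields nothing, try another replicon or a HimarEm transposon, which needs no replication. Your existing reads are worth assembling, too, as they can reveal tetX or restriction systems that would guide the choice.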